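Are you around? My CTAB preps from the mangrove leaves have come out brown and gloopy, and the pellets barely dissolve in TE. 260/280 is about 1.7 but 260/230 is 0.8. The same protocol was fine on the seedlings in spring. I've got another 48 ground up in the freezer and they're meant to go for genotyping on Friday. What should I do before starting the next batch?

Add a sorbitol wash before lysis, and keep the 48 frozen until you've tested it. The brown is almost certainly oxidised polyphenols and the gloop polysaccharide, both usually more abundant in mature leaves than in seedlings. Try this today on four samples with tissue to spare:

1. Use only 30 to 50 mg of powder, adding buffer before it thaws.
2. Wash in 1 mL of cold 0.35 M sorbitol, 100 mM Tris pH 8, 5 mM EDTA, 1% PVP-40 and fresh 1% mercaptoethanol, working in the hood. Spin at 5,000 g for five minutes, discard the liquid and repeat if it's viscous or brown.
3. Lyse for 45 minutes at 65 °C in 3% CTAB buffer with 1.4 M NaCl, 2% PVP-40 and 2% mercaptoethanol.
4. Extract twice with 24:1 chloroform:isoamyl alcohol.
5. Add half a volume of 5 M NaCl to keep polysaccharides dissolved, then 0.7 volumes of isopropanol. Spin after ten minutes at room temperature, wash twice in 70% ethanol and avoid overdrying.

Go ahead if the pellets are pale and dissolve, 260/230 approaches 1.8, and a trial PCR or digest works. Quantify by fluorescence, since these contaminants inflate absorbance.

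If they're still dirty, add a silica column cleanup, which may also rescue your first batch. Ask the facility today what purity it needs, because PCR-based genotyping often works after a tenfold dilution.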